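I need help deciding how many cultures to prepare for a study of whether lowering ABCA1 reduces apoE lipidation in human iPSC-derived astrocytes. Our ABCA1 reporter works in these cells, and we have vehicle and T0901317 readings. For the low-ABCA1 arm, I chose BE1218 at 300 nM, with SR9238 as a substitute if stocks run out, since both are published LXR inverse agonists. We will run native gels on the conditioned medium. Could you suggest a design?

Establish that your low arm is low before sizing the study. Despite their shared label, BE1218 can partially raise ABCA1 reporter activity in astrocytoma cells while SR9238 lowers it. Evidence is limited, so test both in your astrocytes and medium.

Run concentration curves and calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Choose a compound that is clearly negative at 300 nM, confirming transcripts and viability. SRC1 recruitment to LXRβ provides supporting evidence only. Then estimate culture numbers from a lipidation pilot with that compound, and allow no untested substitutes.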